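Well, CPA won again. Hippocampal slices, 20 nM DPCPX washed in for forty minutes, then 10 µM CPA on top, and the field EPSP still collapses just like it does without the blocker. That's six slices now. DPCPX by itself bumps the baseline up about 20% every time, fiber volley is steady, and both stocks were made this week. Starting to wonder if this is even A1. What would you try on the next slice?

I'd keep the DPCPX at 20 nM and drop CPA to 100 nM. This still looks like A1, with the agonist simply outcompeting the blocker. CPA depresses the field EPSP with an EC50 in the tens of nanomolar, so 10 µM is hundreds of times that. With an affinity around 1 nM, your DPCPX should shift the curve roughly twentyfold, leaving enough CPA for a nearly maximal effect. The 20% baseline rise with a steady fiber volley suggests that DPCPX is already blocking endogenous adenosine.

Run a matched slice with 100 nM CPA alone, allowing about 20 minutes or until the response plateaus. Use separate slices because CPA washes out slowly, and normalize to the baseline just before CPA so the DPCPX rise doesn't distort the comparison. You should see strong depression in the control and much less with the blocker.

If the block is only partial, raise DPCPX to 100 to 200 nM. It's lipophilic, so losses to tubing and slow penetration can leave less in the slice than you intended. Keep it in the CPA solution too, and rinse the lines well before control slices.

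I'd only question A1 if 200 nM DPCPX leaves a submaximal CPA response untouched. In that case, first run vehicle through the CPA line to check for a solution-switching artifact.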